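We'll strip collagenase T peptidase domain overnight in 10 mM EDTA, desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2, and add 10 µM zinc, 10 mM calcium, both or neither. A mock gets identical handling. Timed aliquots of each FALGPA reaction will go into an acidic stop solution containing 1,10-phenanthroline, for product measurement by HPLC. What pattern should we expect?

Ordinary decay overnight is the obvious concern, but your mock accounts for it. More interesting is that two chelators appear in an experiment that needs inactivation to be reversible. Some ways of extracting a cofactor leave a protein unable to use it again. Overnight phenanthroline can do that to this domain, perhaps by deforming the site, so that no combination of zinc and calcium helps.

For that to spoil a rescue, though, the enzyme must meet phenanthroline before its activity is tested. Yours meets it only in the stop tube, after making the product you will measure. The stripping is done by EDTA, which permits recovery.

Go ahead unchanged. Expect appreciable activity without added metal, little or no gain from either metal alone, and around four times the baseline with both. Other groups' results vary, so read your actual recovery against the mock given both metals, which you already have.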